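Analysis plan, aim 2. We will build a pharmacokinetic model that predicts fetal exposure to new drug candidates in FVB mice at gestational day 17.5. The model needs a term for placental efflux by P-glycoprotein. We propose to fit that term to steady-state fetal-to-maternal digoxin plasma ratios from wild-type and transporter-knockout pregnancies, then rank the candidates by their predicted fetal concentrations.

The natural first move, fitting the digoxin difference between genotypes, would make the efflux term far too small. In late-pregnant FVB mice, losing P-glycoprotein hardly shifts digoxin's fetal ratio, whereas paclitaxel's rises seven- to eightfold at day 17.5. Our ranking would therefore undervalue the protection this pump provides.

We will instead infuse paclitaxel to steady state in wild-type pregnancies and pregnancies from two knockout parents, sampling both on day 17.5. We will divide the knockout fetal-to-maternal ratio by the wild-type ratio and fit the efflux term to that fold change.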